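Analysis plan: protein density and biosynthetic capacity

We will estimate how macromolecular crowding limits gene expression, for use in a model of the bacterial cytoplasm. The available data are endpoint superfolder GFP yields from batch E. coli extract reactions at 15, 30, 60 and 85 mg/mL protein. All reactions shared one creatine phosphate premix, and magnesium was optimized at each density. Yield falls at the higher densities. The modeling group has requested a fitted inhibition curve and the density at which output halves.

Every density received the same nucleoside triphosphate (NTP) concentration, although the NTP optimum increases with extract. Fitting these yields would attribute a largely recoverable loss to crowding.

Before fitting, we will test each density at 1×, 2× and 3× NTP, where 1× contains 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Series still rising will continue toward 6×. A single elevated level is unsuitable because it would inhibit the dilute reactions and distort the curve.

Magnesium will then be reoptimized, allowing for extract carryover and approximately 3.3 mM of binding nucleotide per 1×. To exclude autofluorescence, yields will come from fluorescent bands on unboiled SDS-PAGE, calibrated with purified GFP on each gel.

The primary fit will use each density's best condition, remeasured on separate days, which also verifies this thinly documented effect in our extract. The fixed-premix curve will appear alongside it. We will report a halving density only if optimized yields actually halve, and will not assume that crowding explains any remaining decline.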